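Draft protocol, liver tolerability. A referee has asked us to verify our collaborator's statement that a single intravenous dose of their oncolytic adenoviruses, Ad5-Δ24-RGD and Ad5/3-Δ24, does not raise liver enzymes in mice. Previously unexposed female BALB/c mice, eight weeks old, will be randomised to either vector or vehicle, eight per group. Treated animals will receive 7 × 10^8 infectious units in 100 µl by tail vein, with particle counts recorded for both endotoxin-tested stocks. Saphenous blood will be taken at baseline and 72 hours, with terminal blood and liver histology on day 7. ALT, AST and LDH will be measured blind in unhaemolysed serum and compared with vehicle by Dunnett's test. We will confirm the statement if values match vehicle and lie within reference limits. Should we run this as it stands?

My first thought is the dose, since a small one is largely captured by Kupffer cells, while a large one overwhelms them and reaches hepatocytes. But you are testing a statement at a given dose, and the particle counts will expose unequal capsid loads. Endotoxin, prior immunity and haemolysis are covered. Human adenovirus replicates poorly in mice, which limits extrapolation to patients but not a claim about mice. Eight per group could miss a subtle shift, though it should reveal a substantial rise.

That leaves timing. If you bleed very early, injury from viral gene expression has yet to develop, and if you bleed late, enzymes already released have cleared. Your 72-hour sample is well placed for toxicity from E1A expression, and day 7 for the developing T cell response. However, intravenous capsids can also destroy Kupffer cells and provoke inflammation within hours, with no need for replication, although labs' results differ on whether this produces a transient early enzyme rise.

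Would an enzyme rise from that phase still show at 72 hours? A large one might, but circulating LDH and AST typically have half-lives of hours in mice, and ALT up to roughly a day. A modest first-day peak could therefore be back within reference limits, with normal histology by day 7. I cannot say that one will occur at this dose, but your schedule could give the same result either way, and the statement you would be confirming is that enzymes do not rise.

I am fairly confident, then, that the schedule needs amending. Add small saphenous bleeds at about 6 and 24 hours in all groups, and move the baseline a week or two earlier to keep cumulative blood loss within your limits. Run the rest as drafted, and confirm the statement for this dose only if the early samples also meet your criteria.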